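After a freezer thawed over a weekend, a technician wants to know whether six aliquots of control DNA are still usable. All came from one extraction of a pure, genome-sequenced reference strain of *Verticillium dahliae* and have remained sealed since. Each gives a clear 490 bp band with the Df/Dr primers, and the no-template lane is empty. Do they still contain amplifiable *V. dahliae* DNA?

A band forms when both primers bind an intact template. Df/Dr can amplify *V. dahliae*, but also the lookalike *Gibellulopsis nigrescens*, *V. isaacii* and *V. longisporum* A1/D1. An unknown culture's band therefore has several possible sources, and naming it requires placing its ITS sequence among trusted references.

These aliquots hold DNA from one already sequenced strain, which reduces the possible sources to one. The empty blank argues against reagent contamination. It follows that each band shows amplifiable *V. dahliae* DNA. Return all six to use as positive controls without further sequencing.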